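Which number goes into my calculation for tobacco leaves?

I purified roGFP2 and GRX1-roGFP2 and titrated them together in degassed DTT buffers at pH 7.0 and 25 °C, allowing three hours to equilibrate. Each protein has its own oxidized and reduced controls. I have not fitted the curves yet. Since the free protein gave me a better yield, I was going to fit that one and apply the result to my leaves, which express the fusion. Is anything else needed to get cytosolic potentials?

Best answer: Fit both, and use the fusion's midpoint for your leaves. Expect its curve to sit roughly 10 mV to the negative side of free roGFP2, near −290 mV. Borrowing the free protein's value would make the leaves look too oxidized by that much.

For each protein, convert background-corrected 405/488 ratios using OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Rred and Rox are your control ratios, and k is oxidized over reduced intensity at 488 nm. Calculate the buffer potentials with −323 mV as the DTT standard, then fit E = E°′ + 12.85 ln[OxD/(1 − OxD)]. For the leaves, measure the endpoints and k afresh in tissue, apply the fusion's E°′, and subtract 59.16 × (pH − 7) mV.

If the curves separate reproducibly, do not force them together on the grounds that enzymes leave equilibria alone. Adding an N-terminal domain makes a different protein, whose disulfide can have a different stability. The size of the effect rests on little evidence, so repeating your paired titration with fresh preparations is worthwhile.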